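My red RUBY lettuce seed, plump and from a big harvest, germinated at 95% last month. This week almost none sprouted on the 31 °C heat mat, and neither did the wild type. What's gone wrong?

The heat mat is almost certainly the cause. Lettuce seed goes into thermoinhibition when it takes up water above roughly 25 to 28 °C, depending on cultivar, and many varieties barely germinate at 31 °C. The wild type failing too points away from RUBY, and 95% last month means your stock should be fine.

Take the trays off the mat, keep them moist at 18 to 20 °C in the light, and sow a fresh batch beside them if timing matters. Sow on the surface or barely cover the seed, since some cultivars need light. Fresh seed should show roots in two or three days.

The heated seed is probably still alive, but several warm, wet days can induce a dormancy that outlasts the heat. If nothing moves after four days in the cool, these are worth trying in order:

- Squeeze a few seeds. Firm ones with white insides are worth keeping, whereas mushy ones have rotted and need replacing.
- Chill the moist trays at 4 °C for three days or so, then return them to 18 to 20 °C in the light.
- For seed you can't replace, move it onto paper wetted with about 100 µM GA3, which often helps release dormancy. With your big harvest, resowing is less work.

To confirm the cause, put 20 seeds of each genotype from the dry stock on damp filter paper at 20 °C. Good germination clears the seed. If they sprout on paper but fresh sowings fail in cool trays, look for compost that is drying out or waterlogged. If they fail on paper too, check whether the packets have been somewhere warm or humid, and try another lot.

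Lamps and a clear lid can push compost several degrees above room temperature even without a mat, so measure at seed level. If your growth room runs warm, start the trays somewhere cool for 48 hours, as the sensitive stage is over once the root emerges.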